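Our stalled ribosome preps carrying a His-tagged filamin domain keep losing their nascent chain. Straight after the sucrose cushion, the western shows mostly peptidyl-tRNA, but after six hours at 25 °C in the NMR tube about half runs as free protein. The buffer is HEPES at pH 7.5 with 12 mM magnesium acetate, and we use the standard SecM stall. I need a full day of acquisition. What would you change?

I'd switch to an arrest-enhanced SecM, such as the variant derived from Mannheimia succiniciproducens that has been used for filamin nascent chain NMR. Standard SecM releases slowly at 25 °C, and buffer changes alone are unlikely to turn a six-hour half-life into a full day of usable sample.

While you clone it, incubate aliquots of your current prep under the conditions below and blot at 0, 6 and 24 hours. Use neutral Bis-Tris gels without boiling, since alkali and heat cleave the ester, and include an RNase A treated lane to mark released chain.

1. Hydrolysis of the peptidyl-tRNA is likeliest and gives full-length free protein. Try pH 7.0 and 10 to 15 °C, keeping your magnesium as it is. Cooling broadens lines and can shift the folding equilibrium, so match your reference spectra.
2. Carried-over factors or RNase may be speeding up the loss. If a cushion with 0.5 M potassium acetate followed by a sucrose gradient extends the lifetime, keep both steps. Test an RNase inhibitor too, especially if the rRNA looks degraded.
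3. Proteolysis usually gives bands smaller than the RNase-treated marker. If you see those, add an EDTA-free protease inhibitor cocktail and use the more stringent purification, since a stronger stall won't help.

For acquisition, record blocks of 30 to 60 minutes, interleaved with isotope-edited diffusion measurements. Sum only the blocks before the diffusion coefficient or peak intensities start rising. Released domain gives much sharper signals, so even a small fraction can dominate the spectrum, and your existing data may be affected. Keep a parallel aliquot at the same temperature for westerns.

If you must keep standard SecM at 25 °C, flash-freeze a large prep in single-use aliquots, confirm that one survives thawing, and add up short runs on fresh samples. At your present rate, about 10% is released in the first hour, so this will take a lot of material.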